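To test whether a drug protects neurons from prions, one can treat infected mouse brain slices and measure what survives. I read that slices from normal mice take months to degenerate. An endpoint adapted from faster slices, which overproduce prion protein, arrives before there is any damage to prevent.

My other reading concerned moving genes into Impatiens buds with Agrobacterium. After the standard two or three days together, the tissue seems resistant, yet six or seven days work well. The reason is unknown. The biology is unrelated, but both procedures take their clock from something quicker and then report "not yet" as "no".

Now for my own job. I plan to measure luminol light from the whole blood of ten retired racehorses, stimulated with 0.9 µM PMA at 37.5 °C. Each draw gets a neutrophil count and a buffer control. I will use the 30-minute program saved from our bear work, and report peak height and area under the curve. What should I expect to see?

The saved program is my borrowed clock. Bears, which peak at 10–15 minutes, correspond to the overproducing slices, and horses to the normal ones. I should expect traces that are still climbing when the instrument stops. Both summaries would be too small, and I might describe a perfectly capable horse as a poor responder.

The reading only tells me to question the window. The actual timing has to be looked up: horse blood under these conditions peaks at about 50–60 minutes. That comes from limited evidence, and the unexplained delay may partly reflect the protocol.

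I will rewrite the program to read every 5 minutes for at least 90, expecting a crest near 55. Before committing all ten horses, I will run three and look for a clear decline. If the highest value sits near the end, I will lengthen the run again.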